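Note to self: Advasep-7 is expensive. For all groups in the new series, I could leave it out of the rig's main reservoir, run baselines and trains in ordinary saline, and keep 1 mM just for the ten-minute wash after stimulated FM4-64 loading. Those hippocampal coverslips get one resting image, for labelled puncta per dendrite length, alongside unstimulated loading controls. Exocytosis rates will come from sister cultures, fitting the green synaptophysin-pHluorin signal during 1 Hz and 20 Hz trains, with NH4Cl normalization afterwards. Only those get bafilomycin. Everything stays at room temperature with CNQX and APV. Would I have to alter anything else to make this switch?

Follow an FM4-64 coverslip first. It sits in ordinary saline with no dye present, so there is nothing yet for Advasep-7 to scavenge. During stimulation, dye enters recycling vesicles and also coats the surface membrane. The surface dye is what needs removing, and that happens in the ten-minute wash, where you are keeping 1 mM. Afterwards, the coverslip waits briefly in plain saline for its image. Any dye left on the surface could contribute background, but most should already be gone, and the unstimulated loading controls will show what remains. CNQX and APV limit network activity that might unload vesicles during the wait.

Continuous scavenger would be more valuable if you were measuring destaining, because dye released during a train can linger in nearby membrane or be taken up again, distorting the kinetics, though not every lab finds this effect. Your FM coverslips never reach that stage. They give one resting puncta count, with the label enclosed in vesicles.

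The kinetics come from sister cultures, where the reporter is a protein anchored in the vesicle membrane. It brightens when fusion exposes it to neutral saline, and nothing has to be washed away for that to register. Bafilomycin blocks reacidification, and NH4Cl reveals the total pool, neither with any help from Advasep-7. These cells are never loaded with FM4-64, so quenching by the red dye would require substantial carryover through the rig, which is unlikely after the scavenger wash and a normal coverslip change.

A cyclodextrin can bind hydrophobic compounds, so removing it might raise free bafilomycin somewhat or spare the membranes a little lipid extraction. Neither should undermine the measurement, and because every group in the new series gets the same saline, neither would be confounded with group. Losing 1 mM of the sodium salt also shifts osmolarity by only a few milliosmoles, leaving you with ordinary recording saline.

The only step that depends on Advasep-7 still has it. Take it out of the main reservoir, keep it in the post-loading wash, and leave the rest of the protocol alone.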